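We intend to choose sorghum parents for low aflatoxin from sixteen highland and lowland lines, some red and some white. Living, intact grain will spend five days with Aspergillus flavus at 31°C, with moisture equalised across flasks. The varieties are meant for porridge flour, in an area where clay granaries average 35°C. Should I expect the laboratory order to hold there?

You have material adapted to different places, all measured in one environment. Equal conditions can put one entry near its best and another far from it. Cell biologists meet this when they grow stem-cell-derived lung cells with the fibroblasts that donor cells need: the derived cells lose identity markers and compare worse than they should.

Your incubator could similarly favour lines whose defences suit 31°C, leading you to overestimate their value in a granary.

In maize, resistance at 31°C can be gone by 35°C, with toxin as high as in susceptible grain, probably because the host suffers more from heat than the fungus does. Even that rests on few lines, so treat it as a reason to check sorghum. Run your finalists and a susceptible line at both temperatures at once, in triplicate, on two occasions. Look for a line-by-temperature interaction in log toxin, and breed from those that remain low at 35°C as well as 31°C.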